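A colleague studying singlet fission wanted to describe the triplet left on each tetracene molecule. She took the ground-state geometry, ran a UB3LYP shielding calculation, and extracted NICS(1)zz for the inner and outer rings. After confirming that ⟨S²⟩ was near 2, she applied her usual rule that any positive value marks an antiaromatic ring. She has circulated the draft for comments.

The assignments need a second method. In smaller acenes, triplet UB3LYP values lie about 10–30 ppm above those from full π-space CASSCF, enough to turn a nonaromatic ring into an apparently antiaromatic one. Her spin check does not detect this bias.

CASSCF-GIAO would be preferable, but tetracene requires eighteen electrons in eighteen orbitals, which is probably unaffordable. She should therefore run UHF-GIAO with her existing geometry and basis, because its error usually has the opposite sign. For both methods, she should tabulate the orbital part of −σzz at 1 Å above each ring center. Matching labels can stay. A ring with modest values on opposite sides of zero should be described as probably nonaromatic, with both numbers shown. Isotropic NICS(0) and NICS(1) near zero would support that description.

The evidence comes only from shorter acenes, and the discrepancy may shrink with size. She should therefore subtract no fixed amount, and should not claim that the two methods strictly bound the answer.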